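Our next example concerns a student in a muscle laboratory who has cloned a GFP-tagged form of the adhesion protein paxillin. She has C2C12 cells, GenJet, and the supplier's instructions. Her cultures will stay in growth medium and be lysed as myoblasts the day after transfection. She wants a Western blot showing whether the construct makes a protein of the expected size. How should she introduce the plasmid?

The standard GenJet procedure treats freshly trypsinized cells in suspension, and its weakness is that those cells later fuse poorly. When an experiment requires myotubes, you therefore transfect an attached layer at about 95% confluence, in minimal serum-free medium, and begin differentiation about 3.5 hours afterward.

But look at what she is collecting. She will lyse myoblasts the next day. Nothing in her measurement depends on fusion, so she can follow the supplier's instructions.

She should prepare the complexes in serum-free DMEM, trypsinize and gently pellet the recommended number of cells, and resuspend them in the complexes. After the specified incubation, she adds warm growth medium and plates them. The following day, she checks for attachment and green fluorescence, then makes her lysate.

An anti-GFP blot, with untransfected cells in the neighboring lane, should show a specific band near the combined mass of paxillin and its tag if the construct is right. She has no reason to grow a confluent sheet or spend a week differentiating it.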